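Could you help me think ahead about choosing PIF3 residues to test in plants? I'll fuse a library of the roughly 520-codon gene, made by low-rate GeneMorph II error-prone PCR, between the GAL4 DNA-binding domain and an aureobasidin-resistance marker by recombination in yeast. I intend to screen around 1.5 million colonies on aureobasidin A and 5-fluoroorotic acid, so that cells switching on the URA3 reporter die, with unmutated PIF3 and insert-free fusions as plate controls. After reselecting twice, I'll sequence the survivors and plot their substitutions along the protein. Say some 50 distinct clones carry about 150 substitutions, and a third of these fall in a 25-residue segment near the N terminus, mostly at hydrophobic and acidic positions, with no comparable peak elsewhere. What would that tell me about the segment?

I'll picture a yeast cell that has just repaired the plasmid. It begins making the fusion, and if PIF3 activates transcription, Ura3 accumulates and turns 5-FOA into poison. Could it escape by reaching the plate before the reporter comes on? It might divide briefly, but forming a colony takes days, and it faces reselection twice. Lasting survival requires the reporter to stay low.

Meanwhile, aureobasidin demands that the cell translate through PIF3 into the marker, so stops, frameshifts and severe loss of protein are mostly removed. A cell could still escape through a damaged reporter or GAL4 domain, but its PIF3 substitutions would then be scattered. I'd expect only about seven of 150 substitutions in 25 of 520 residues, and I see about fifty, roughly one per clone. Such escapes cannot explain that, and polymerase bias is very unlikely to give one sevenfold peak across distinct clones.

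Might the segment instead control stability or nuclear entry? The marker argues for continued expression, GAL4 supplies its own nuclear localization signal, and hydrophobic residues among acidic ones are just what I'd expect an activation domain to need.

I would read the segment as necessary for PIF3's transcriptional activation in yeast, and very likely the core of its main activation domain, with most outside substitutions being passengers. I'd choose the recurrently hit hydrophobic and acidic residues, confirm them as single substitutions with protein levels checked, and take those into plants. Fusing the segment alone to GAL4 would show whether it is also sufficient.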